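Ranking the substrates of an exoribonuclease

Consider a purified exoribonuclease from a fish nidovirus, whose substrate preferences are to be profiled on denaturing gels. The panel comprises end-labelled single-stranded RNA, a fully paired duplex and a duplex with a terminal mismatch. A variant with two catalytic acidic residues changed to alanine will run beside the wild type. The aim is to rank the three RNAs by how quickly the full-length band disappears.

It is tempting to subtract whatever digestion appears in the variant lanes. If the variant still cuts, however, this removes real activity, perhaps unequally across the panel. SARS-CoV-2 nsp14 D90A/E92A gives a slow signal on 2-aminopurine RNA in at least one preparation, provided its partner nsp10 is present. Laboratories disagree, with others finding no activity by gel or FRET. For the fish virus enzyme, this is a reason to measure the variant.

1. Give each RNA its own enzyme-free incubation, and use that as the baseline.
2. Run variant and wild type at equal concentrations on every substrate, since inactivity on one does not establish inactivity on another.
3. If the enzyme uses an activating partner, purify the two separately and test each alone as well as together. Do not assume that it shares the coronavirus requirement.
4. Keep sampling long after wild type has finished, confirming that the enzyme-free RNA stays intact.
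5. For a partner-dependent enzyme, repurify any component that digests about as much alone as the variant mixture does. For an enzyme that works unaided, this test for stray RNase is unavailable.
6. If variant activity remains, repeat with new protein made on equipment that has never handled wild type. A trace of wild type can mimic a weak variant, including any need for a partner.
7. Dilute wild type until digestion is no longer distinguishable from the baseline. This sets the detection limit for each RNA.
8. Plot the fraction of full-length RNA against time, and calculate initial rates of loss.

Describe the variant as an inactive control only for substrates on which it matches the enzyme-free lanes, quoting the limit. Rank the three RNAs by their wild-type rates, each corrected with its own enzyme-free incubation.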